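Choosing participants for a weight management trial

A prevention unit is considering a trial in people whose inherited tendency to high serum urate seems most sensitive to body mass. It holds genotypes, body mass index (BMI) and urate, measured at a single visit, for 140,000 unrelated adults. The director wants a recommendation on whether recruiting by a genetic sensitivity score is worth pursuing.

The recommendation depends on whether BMI modifies genetic effects on urate or urate modifies genetic effects on BMI. Multiplying the sensitivity score by measured BMI cannot separate these. If BMI contains a term g×urate, where g is a genetic value, the scan picks up g's variants. The product then contains roughly g²×urate and predicts urate automatically. The coefficient itself is biased, so robust standard errors and replication leave the problem intact. BMI's additive polygenic score does not carry that term and should replace BMI in the product.

1. Standardize both traits and divide participants 80:20 into discovery and target sets.
2. In discovery, fit urate ~ aG + BMI + b(G×BMI) + covariates for every variant dosage G.
3. Also fit BMI ~ dG + covariates.
4. In the target set, calculate and standardize S_add = ΣaG, S_int = ΣbG and S_BMI = ΣdG. Continue only if S_BMI predicts BMI reasonably well.
5. Fit **urate = β₀ + β₁S_add + β₂BMI + β₃S_int + β₄(S_int×S_BMI) + covariates + ε** and test β₄ = 0. Measured BMI remains a main effect.
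6. Repeat steps 2 to 5 with the traits exchanged, including both scans.
7. Correct for both directions and every trait pair examined.

A signal only with urate as the outcome supports pursuing the score, provided the opposite test had reasonable power. A signal only with BMI as the outcome gives the plan no support. Signals in both directions may mean mutual modification. One that appears only with measured BMI is unresolved, since the score captures just part of BMI and can miss real effects.

The procedure rests mainly on simulation. Check calibration and power by simulating null and one-way interactions on the cohort's genotypes, with and without exposure-dependent residual variance, and analyzing both directions. Even a clear asymmetry does not establish what losing weight would cause.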